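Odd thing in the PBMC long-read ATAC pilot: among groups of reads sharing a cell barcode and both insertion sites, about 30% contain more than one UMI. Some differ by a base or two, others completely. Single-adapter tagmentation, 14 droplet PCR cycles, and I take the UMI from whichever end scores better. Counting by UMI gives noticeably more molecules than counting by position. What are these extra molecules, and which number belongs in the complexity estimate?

The extra molecules are almost certainly copies of the same fragments, so use cell barcode plus both insertion sites for complexity. A diploid cell has only two copies of most loci, and independent fragments will rarely match at both ends.

UMIs differing by a base or two are mostly sequencing or PCR errors. Completely different ones have two likely sources. If the UMI is on the droplet primer, fresh primers can introduce new UMIs throughout those 14 cycles. Also, taking whichever end scores better can give one molecule two identities when its ends differ. Expect that in only a minority of reads, since single-adapter products usually carry the same UMI at both ends, probably because the complementary adapters pair and the strand copies its own tag.

To separate these, orient reads to the reference and extract left and right UMIs separately, reverse-complementing one. Check how often they match, as this may vary by prep, and let near matches correct each other. Then cluster each end within an edit distance of two, or one for short UMIs. Whatever merges was error, whatever then disappears on fixing the end came from end switching, and the remainder is mostly repriming. That remainder is why even corrected UMI pairs will overcount.

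For the estimate, correct the cell barcodes, drop mitochondrial reads and collapse by position, allowing about 5 bp at each end if alignments are ragged. Then subsample reads and plot unique fragments per cell against depth to see whether more sequencing would pay. If you ever need true molecular UMIs, put them in the Tn5 adapter so they are attached once, before amplification.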